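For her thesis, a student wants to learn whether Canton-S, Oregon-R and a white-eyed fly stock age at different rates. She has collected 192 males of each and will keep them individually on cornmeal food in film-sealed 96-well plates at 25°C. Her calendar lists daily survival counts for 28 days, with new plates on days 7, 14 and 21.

**What should she change first, and why?**

She should replace the plates every 2–3 days for all three stocks, making about eleven transfers. Water condenses inside sealed wells, and the drops seem to cause deaths unrelated to age. Some stocks withstand a week of this and others do not, so her present calendar could make a housing effect look like inherited longevity.

**Could she keep her calendar by using 24-well plates?**

No. Larger wells are meant to slow drying, whereas the apparent danger is excess water. They fail to rescue sensitive stocks and can leave elderly flies worse off. If time is short, she should keep fewer 96-well plates and change them often.

**How can she tell whether housing is affecting her curves?**

She should group observations by days since transfer and divide each day's deaths by the number alive that morning. Repeated rises that reset on new plates are a warning, especially with wet corpses. The explanation is not firmly established, and frequent transfers may only partly help, so parallel vials make a useful reference.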